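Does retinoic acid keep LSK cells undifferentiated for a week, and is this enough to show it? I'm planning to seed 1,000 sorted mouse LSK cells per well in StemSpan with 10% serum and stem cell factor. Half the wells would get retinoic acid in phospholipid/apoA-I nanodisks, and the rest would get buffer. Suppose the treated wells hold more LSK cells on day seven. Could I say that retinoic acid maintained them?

Not from those two groups. Even without cargo, these nanodisk preparations increase total cells and absolute LSK numbers over six days in such cultures, so expect your carrier to add growth.

Make empty disks in parallel from the same materials, dose them to match, and run them beside the buffer and retinoic acid wells for the whole week. Compare absolute counts, because percentages can conceal expansion. Empty disks versus buffer shows what the carrier does. Credit retinoic acid with maintaining more LSK cells only if its wells consistently exceed the empty-disk wells.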